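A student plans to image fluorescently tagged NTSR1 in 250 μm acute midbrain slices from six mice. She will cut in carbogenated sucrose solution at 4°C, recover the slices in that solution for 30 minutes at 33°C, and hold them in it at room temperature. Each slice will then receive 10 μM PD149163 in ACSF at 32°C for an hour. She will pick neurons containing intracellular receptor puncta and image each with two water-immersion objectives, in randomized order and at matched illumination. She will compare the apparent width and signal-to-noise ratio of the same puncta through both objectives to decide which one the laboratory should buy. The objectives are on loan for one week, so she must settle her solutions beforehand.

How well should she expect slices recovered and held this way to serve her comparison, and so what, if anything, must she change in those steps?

Sucrose cutting solutions replace much of the sodium chloride, which limits sodium entry and swelling in freshly injured neurons. Slices are commonly moved to ACSF afterwards, largely because electrical recordings require normal ion gradients and synaptic function. Keeping them in sucrose through warm recovery and holding may alter their physiology and cost some cells. Whether that matters depends on what this student needs, which is a supply of small fluorescent objects inside realistically scattering tissue.

Could the treatment prevent puncta from forming? Sodium influences agonist binding to NTSR1, and endocytosis slows in the cold. However, she applies the agonist in ACSF at 32°C for a full hour. That is ample time for a 250 μm slice to warm and exchange its extracellular fluid, and 10 μM PD149163 should drive substantial internalization. She also chooses neurons that already contain puncta, so a lower responding fraction would mainly cost searching time. Even a punctum formed through stress would be a usable optical target, since she is drawing no conclusion about trafficking.

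Could sucrose distort the images? It raises the refractive index of the solution, which could introduce spherical aberration in a lens designed for water, perhaps more in one lens than the other. But the same hour in ACSF should wash it out before imaging.

Could uneven slice health favour one objective? Swelling and damage change scattering and background, and slices held longer may look worse. Here the pairing protects her, because each punctum is viewed through the same overlying tissue with both lenses. Bleaching and vesicle movement between images will add scatter, but randomizing the order prevents them from consistently penalizing either lens. Matched illumination removes another source of unfair advantage.

She can therefore be quite confident that these slices will serve her comparison well. She should go ahead with the recovery and holding steps as planned.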